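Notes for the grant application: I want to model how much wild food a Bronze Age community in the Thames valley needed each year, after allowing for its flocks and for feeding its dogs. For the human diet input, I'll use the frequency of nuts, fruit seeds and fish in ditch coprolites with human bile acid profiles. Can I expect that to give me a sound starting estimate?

Thinking it through, I might count dog food as human food. At British sites like mine, human-looking lipids can accompany abundant dog DNA, and some such pieces may be dogs' own. So I need host DNA before modelling, even from unremarkable specimens. I'll budget for shotgun sequencing of interiors, neighbouring ditch fill and a blank, comparing dog and human reads and their ancient damage. Wherever damaged dog reads dominate and clearly exceed the controls, I'll report them beside the lipids, list the piece as possibly canine and withhold it from the human input.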